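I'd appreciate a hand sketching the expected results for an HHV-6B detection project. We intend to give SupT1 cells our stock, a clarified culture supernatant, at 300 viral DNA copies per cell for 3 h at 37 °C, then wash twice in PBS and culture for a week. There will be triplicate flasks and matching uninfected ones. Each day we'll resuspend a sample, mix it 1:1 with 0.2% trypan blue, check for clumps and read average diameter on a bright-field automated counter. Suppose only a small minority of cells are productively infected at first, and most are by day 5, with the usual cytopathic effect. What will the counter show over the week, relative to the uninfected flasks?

Let's follow an infected cell from flask to readout. HHV-6B makes SupT1 cells balloon, from roughly 10–12 µm to often 15–25 µm or more. They grow in suspension, so resuspending collects them, and the washes happen before any swelling.

Next come pipetting and trypan blue, where fragile giants may burst or stain and drop out of the live-cell average. To erase the signal, though, cells would have to die almost as soon as they enlarged, whereas ballooned cells generally stay intact for some time. This loss should matter mainly late in the week.

Finally, the software may reject very large cells as clumps or as oversized. Most enlarged cells remain round and within an ordinary counter's range, so we would lose mainly the extreme tail, provided the size gate isn't set tightly around normal cells.

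We should therefore see uninfected flasks stay nearly flat, with infected flasks close to them for the first day or two. Mean diameter should then climb around days 3–4 and be clearly higher by day 5. As a rough illustration, 70% of cells at 18 µm and the rest at 11 µm gives about 16 µm. By days 6–7 it may plateau or dip as cells lyse, while probably remaining above the controls.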